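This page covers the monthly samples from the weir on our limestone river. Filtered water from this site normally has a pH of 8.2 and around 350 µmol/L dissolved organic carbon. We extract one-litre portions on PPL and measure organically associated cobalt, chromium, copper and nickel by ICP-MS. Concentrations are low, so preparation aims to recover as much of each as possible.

Limestone buffering keeps these ligands charged, so most would pass through PPL with their metals.

1. Before loading, add trace-metal-grade HCl until the pH measures 2, since alkalinity consumes acid. Roughly fourfold better carbon capture outweighs complex dissociation, approximately doubling copper and nickel, quadrupling cobalt and raising chromium tens of times.
2. Confirm this once against untreated replicates, because supporting data are sparse.
3. State the loading pH, because acid can alter binding.
4. Reconsider for mid-estuary samples, because the copper and nickel gains disappear there.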